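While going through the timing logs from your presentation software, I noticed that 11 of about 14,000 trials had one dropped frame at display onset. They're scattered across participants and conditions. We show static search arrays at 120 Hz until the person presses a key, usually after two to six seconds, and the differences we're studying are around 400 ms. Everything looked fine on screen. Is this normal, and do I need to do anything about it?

Yes, that's normal, and you don't need to fix anything. Eleven in 14,000 is about 0.08% of trials, which is very good timing. Ordinary computers occasionally miss a refresh when the system is briefly busy, and display onset is a common place for it because that is when the new array is drawn.

At 120 Hz, one dropped frame means the array appeared about 8.3 ms late. At worst, that adds 8.3 ms to the recorded response time on those trials, and if your clock starts from the actual screen refresh it may add nothing. That is about 2% of your 400 ms effect on an affected trial, and less than 0.01 ms averaged across the dataset. Since the arrays are static and stay up until the response, nobody lost any viewing time, and you wouldn't expect to see anything on screen.

Keep the trials in and analyse as planned. If you preregistered a rule excluding trials with timing errors, follow it, but it will make no practical difference. For the methods section, you could write, "A single frame (8.3 ms) was dropped at display onset on 11 trials (0.08%); these trials were retained."

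I'd only look again if drops rose to a few percent of trials, began clustering in one condition, or you moved to brief or masked displays where one frame is a sizeable part of the exposure.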